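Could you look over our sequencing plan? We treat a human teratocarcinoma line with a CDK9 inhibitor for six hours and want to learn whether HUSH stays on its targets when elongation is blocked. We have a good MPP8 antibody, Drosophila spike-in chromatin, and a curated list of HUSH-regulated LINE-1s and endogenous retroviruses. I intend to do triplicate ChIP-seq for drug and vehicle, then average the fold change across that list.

Your most valuable addition is TASOR ChIP-seq in both drug and vehicle. Tag the endogenous gene if you can, since TASOR antibodies are troublesome. MPP8 also associates with KRAB zinc finger–TRIM28 complexes, which can occupy the same retroviral elements as HUSH. Even on your curated list, MPP8 could climb while HUSH departs.

Profile TRIM28 too. Sort the vehicle peaks into those with both MPP8 and TASOR and those with MPP8 alone, then divide them by TRIM28 occupancy, H3K9me3 status and repeat family. Drop the overall average, because losses at LINE-1s could cancel gains at LTRs.

Calculate spike-in-normalized log2(drug/vehicle) for each subunit in each class, and let TASOR answer your question. Where TASOR drops and MPP8 increases, HUSH has been lost and independent MPP8 binding has grown. A similar increase at TRIM28-bound sites that never had TASOR supports that reading.

This behavior is known from mouse embryonic stem cells, so its extent in your human line is uncertain. Comparing the two subunits within each class will show you.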